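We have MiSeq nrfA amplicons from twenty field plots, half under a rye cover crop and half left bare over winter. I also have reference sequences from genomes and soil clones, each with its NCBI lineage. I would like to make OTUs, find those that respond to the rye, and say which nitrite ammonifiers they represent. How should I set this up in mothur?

Relabel your references first. With NCBI lineages alone, many responders may come back as unclassified Bacteria, because near-identical nrfA labels are not guaranteed for close gene relatives, which can sit in different phyla. Use a protein tree to give each sequence, including the clones, its published clade. Pad missing ranks and attach the clade to all of them, from `CladeX_Bacteria;` to `CladeX_Genus;`. Run classify.seqs, now able to pool support by clade, and report clade plus deepest supported taxon. Verify key responders on the tree. Build OTUs with OptiClust at 97%, as greedy merging could mask the rye effect.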